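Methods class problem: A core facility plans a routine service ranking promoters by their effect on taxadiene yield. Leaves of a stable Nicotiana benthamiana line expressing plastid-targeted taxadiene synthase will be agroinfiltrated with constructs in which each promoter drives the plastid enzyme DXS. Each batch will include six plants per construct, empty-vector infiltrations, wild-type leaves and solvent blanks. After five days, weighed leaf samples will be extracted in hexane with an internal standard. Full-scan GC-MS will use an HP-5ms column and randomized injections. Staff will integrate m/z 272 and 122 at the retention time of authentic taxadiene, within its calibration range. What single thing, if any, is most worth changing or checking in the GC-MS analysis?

We need the integrated peak to track taxadiene across constructs, so the most damaging error would be a signal that rises with promoter strength for some other reason. DXS feeds the whole plastid isoprenoid pathway, which makes that worth considering. Extra flux could raise native diterpenoids, and some, such as geranyllinalool, can lose water to give m/z 272. Our wild-type and empty-vector leaves would not reproduce that increased flux.

How far does this get us? An interferent would have to elute with authentic taxadiene and contribute appreciably to the ions we measure. The molecular ion at 272 is shared by many diterpene hydrocarbons, but a dominant fragment at 122 is much more distinctive. Diterpene alcohols generally elute later on an HP-5ms, as do the abundant sterols. We are also recording both ions and full spectra, so substantial overlap would show up as a changed ion ratio or spectrum during ordinary peak review. To mislead us silently, a native compound would need to match both retention and fragmentation, and we have no reason to expect one.

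Next we consider the minor double-bond isomer made by taxadiene synthase. It normally resolves from the main product on this kind of column, and every plant expresses the same enzyme, so its share should stay roughly constant and leave the ranking intact.

Could the strongest promoters look alike because the detector saturates? We are working within the calibration range, which disposes of that. The internal standard handles variation in extract volume and injection, randomization keeps drift from tracking construct, and solvent blanks expose carryover. The stable line makes taxadiene before infiltration, but the empty vector measures that baseline, and six plants per construct let us estimate the scatter. Yields might plateau if a downstream enzyme becomes limiting, but that would be a true result for a service ranking promoters by yield.

We find little risk of the GC-MS analysis distorting the ranking, and nothing worth changing or adding. We would run it as planned.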